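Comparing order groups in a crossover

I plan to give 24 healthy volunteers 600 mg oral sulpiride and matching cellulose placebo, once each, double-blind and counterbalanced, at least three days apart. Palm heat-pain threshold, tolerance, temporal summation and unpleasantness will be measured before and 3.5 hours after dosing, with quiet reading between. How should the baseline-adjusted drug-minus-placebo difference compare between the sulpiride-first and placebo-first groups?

The order groups would differ if drug carried over or if the session number affected the response. Sulpiride's half-life is roughly eight hours, so three days allows about nine half-lives and leaves well under 1% of the dose. Familiarity with the heat tests may shift second-session readings, but subtracting each session's own baseline should remove most of that.

Could side effects reveal the drug session and bias the ratings? A single 600 mg dose usually produces few noticeable effects in healthy people, and its most dependable effect, a rise in prolactin, goes unfelt over these hours. To separate the groups, recognition would have to be common, create a consistent expectation about pain and act differently depending on order. Occasional mild drowsiness, equally likely in both groups, is unlikely to do that.

The baseline-adjusted drug-minus-placebo difference should therefore be about the same in the sulpiride-first and placebo-first groups on all four measures, apart from the sampling scatter expected with 12 people in each.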